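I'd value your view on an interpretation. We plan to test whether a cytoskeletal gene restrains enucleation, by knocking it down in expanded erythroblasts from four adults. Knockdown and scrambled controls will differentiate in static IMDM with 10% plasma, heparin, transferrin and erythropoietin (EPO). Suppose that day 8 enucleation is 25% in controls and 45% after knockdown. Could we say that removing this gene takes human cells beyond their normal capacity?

That claim treats your control as showing the best that unaltered cells can do. Whenever a reference is held down by its conditions, an intervention can beat it without exceeding normal performance at all, and may add nothing under better conditions.

Your reference sits in IMDM, where 20–30% is usual on day 8. You could conclude that knockdown helps in that medium, but you might mistake relief of a culture limitation for a natural brake on enucleation.

The basal medium itself limits differentiation, even with 10% plasma. Unaltered cells in human plasma-like medium (HPLM) exceed 50% and are more numerous, on one laboratory's evidence. Nobody knows why, so I can't predict how your gene will behave there. Run knockdown and control in both bases, using at least three donors and matched density. Give every arm 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO, which suffice in HPLM, and refresh on days 3 and 6. Make the broader claim only if knockdown also beats the HPLM control.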